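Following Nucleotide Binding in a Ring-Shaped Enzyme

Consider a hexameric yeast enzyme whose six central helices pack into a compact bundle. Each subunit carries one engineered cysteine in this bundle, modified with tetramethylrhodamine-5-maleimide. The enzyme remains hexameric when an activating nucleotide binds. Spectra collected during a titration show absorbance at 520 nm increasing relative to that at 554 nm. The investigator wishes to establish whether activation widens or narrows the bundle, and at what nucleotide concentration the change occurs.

The 520 nm band belongs to H-dimers, which are nonfluorescent stacks of two dyes. Its growth suggests narrowing, but stacking also requires freedom to orient. A rigid bundle can hold these almost linkerless dyes close together yet misaligned, while a wider, looser one lets them pair. Separation should instead be read from homo-FRET, the transfer of energy between identical dyes, which lowers fluorescence anisotropy.

First, prepare enzyme with about 0.05 and 0.5 dye per subunit. At labeling fraction p, the fraction of hexamers with k dyes is C(6,k)p^k(1−p)^(6−k). About nine in ten labeled rings then carry one dye in the sparse sample, and about nine in ten carry several in the heavy sample.

Second, titrate both, recording A520/A554, mean emission wavelength and anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). The letters denote vertical or horizontal excitation and emission polarizers, and G = IHV/IHH. The sparse sample should barely change, which excludes direct effects on the dye.

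Third, subtract the heavy sample's anisotropy from the sparse sample's. This is the decisive comparison. A shrinking difference indicates separation, even while the dimer band grows.

Fourth, verify that mean lifetime is constant across labeling levels and nucleotide concentrations. Quenching or transfer to dark dimers could otherwise raise anisotropy and imitate widening.

Fifth, fit anisotropy decays with two exponentials, sharing the slow tumbling time between the two samples at each condition. Transfer too fast to resolve appears as reduced initial anisotropy in the heavy sample.

Sixth, fit a separate sigmoid to each readout and compare the midpoints with enzyme activation. Prefer anisotropy, but do not calculate distances without modeling dimers and mixed labeling.

Evidence for increased stacking on opening is narrow, and its mechanism is unproven. Long linkers, flexible sites or movements beyond the dyes' reach may give the conventional trend. Treat the band as a state marker whose direction must be calibrated with known conformations.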